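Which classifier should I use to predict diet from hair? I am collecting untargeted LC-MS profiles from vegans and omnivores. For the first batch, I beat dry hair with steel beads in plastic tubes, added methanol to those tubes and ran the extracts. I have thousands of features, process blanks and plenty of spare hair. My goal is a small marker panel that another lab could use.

Fix the extraction before choosing a model. Beads scuff even premium tubes, and methanol pulls contaminants from the scuffed plastic. Your blanks can flag those peaks, but cannot recover dietary markers whose signals were suppressed.

Mill your spare hair, tip the dry powder into clean, tared tubes without beads or scraping, and weigh it. Only then add methanol. Train on blank-filtered intensities divided by transferred mass, which accounts for the powder lost.

How much this helps is not well established, so check milled blanks prepared both ways.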